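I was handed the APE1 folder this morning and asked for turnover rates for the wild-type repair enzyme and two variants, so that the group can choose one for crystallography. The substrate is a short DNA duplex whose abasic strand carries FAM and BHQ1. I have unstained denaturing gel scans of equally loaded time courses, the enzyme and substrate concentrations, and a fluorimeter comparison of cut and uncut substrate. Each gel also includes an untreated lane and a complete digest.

Turnover depends on moles of product, so I first need trustworthy fractions. My instinct is to weight the substrate bands by the fluorimeter ratio, but that assumes BHQ1 comes through the gel unchanged. It can actually lose most of its quenching there, leaving substrate better than half as bright as product. A FRET estimate would make the same mistake. Chemical modification is only the likely explanation, and I can't assume a size for our substrate.

Initial rates are especially exposed. With product signal P, substrate signal S and brightness ratio f, the fraction cut is P/(P + fS), which is nearly P/(fS) early on. An f five times too high would make every enzyme look about five times too slow. The ranking would survive, so nothing would look wrong.

I'll get f by dividing the complete-digest band by the untreated band, after subtracting background and confirming equal loading. Then I'll check that P + fS holds steady over time. Only then will I multiply the fractions by starting substrate concentration, fit the early slopes, and divide by enzyme concentration.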